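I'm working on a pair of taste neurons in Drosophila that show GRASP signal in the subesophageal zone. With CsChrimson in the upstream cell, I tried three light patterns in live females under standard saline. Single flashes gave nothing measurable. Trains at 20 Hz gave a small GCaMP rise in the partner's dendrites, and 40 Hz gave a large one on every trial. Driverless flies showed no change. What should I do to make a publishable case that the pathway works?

Adopt the 40 Hz trains and collect a full dataset in the saline you already use. Masking by inhibition is worth pursuing with picrotoxin and CGP54626 when anatomical partners give no response across stimulation patterns. Yours respond reliably to trains, so you can skip those drugs. A single flash may simply admit too little calcium to detect.

Give each female four 5 s trains of 10 ms pulses, with 20 s between trains. Record 10-20 experimental flies and a similar number of driverless controls, all of the same mating status. Keep your regions of interest on the dendrites where the GRASP signal lies.

Convert traces to (F − F0)/F0, using the average from 10 s to 0.2 s before the light as F0. Measure the area from onset to 1 s past offset, relative to the final baseline second. Average within each female, then run a Mann-Whitney test, adding Holm correction if you make several comparisons.

A light-locked difference supports a working pathway, although it leaves open whether the signal passes through another cell.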